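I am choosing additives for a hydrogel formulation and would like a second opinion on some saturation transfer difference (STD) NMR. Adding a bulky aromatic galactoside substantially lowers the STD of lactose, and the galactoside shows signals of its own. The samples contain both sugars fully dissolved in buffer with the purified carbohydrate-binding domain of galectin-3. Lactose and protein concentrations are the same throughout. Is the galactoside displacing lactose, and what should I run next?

Displacement is the right working interpretation. You would need to doubt it if the sugars were exchanging with small-molecule gel fibres, because an additive can join those and lower gelator STD without competing for a limited set of sites. Your tubes contain a soluble protein domain with a defined sugar-binding site, so ordinary competition applies.

Titrate the galactoside at constant lactose and protein, compare initial STD build-up slopes, and include a protein-free blank to exclude direct irradiation. Fit the decline in lactose response to a standard competitive binding model.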